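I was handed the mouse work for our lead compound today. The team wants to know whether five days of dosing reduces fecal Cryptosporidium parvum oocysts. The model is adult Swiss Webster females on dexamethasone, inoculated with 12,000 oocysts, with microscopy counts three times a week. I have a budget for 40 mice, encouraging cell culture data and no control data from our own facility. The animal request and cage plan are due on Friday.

My usual choice would be one mouse per cage, for independent replicates and no cross-infection. Here that could wreck the vehicle arm. Isolated mice can shed many times fewer oocysts, and I might get only eleven or twelve shedders among twenty controls. In fours, I could expect eighteen or nineteen.

So I will request ten cages of four from one shipment and randomize five cages to each arm. I can still follow individuals by marking tails and giving each mouse ten minutes in a clean beaker at every collection.

Sharing cages has a statistical price of 1 + 3ρ, with ρ the within-cage correlation. At 0.2, my twenty mice are worth about twelve independent ones. I will try other values and ask for more cages if necessary. Each mouse, negative or not, will contribute log(mean count + 1), and I will compare cage means.

The housing effect is unexplained and its size poorly established. I should therefore pilot grouped controls first, to see how reliably they shed here.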